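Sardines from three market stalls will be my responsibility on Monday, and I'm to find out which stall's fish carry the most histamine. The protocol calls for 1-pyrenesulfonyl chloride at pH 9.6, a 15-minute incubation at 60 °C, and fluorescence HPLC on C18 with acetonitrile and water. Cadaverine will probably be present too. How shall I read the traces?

I should run histamine alone, find its three peaks, and add their areas in standards and sardines alike. They lie far apart but share the doubly labelled mass, so expecting just one would make me mistake histamine for impurities. Two concentrations and a blank will locate them. The last needs resolving from cadaverine's single peak, ideally to 1.5 or better.

The sum calibrates linearly, though it isn't known to be better than one peak. I'll check that spiked extracts keep similar peak shares, then rank the stalls using summed areas and standard addition.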